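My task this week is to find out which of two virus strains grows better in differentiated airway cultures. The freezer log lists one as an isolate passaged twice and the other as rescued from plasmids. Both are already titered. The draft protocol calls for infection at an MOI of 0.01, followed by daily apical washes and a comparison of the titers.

These stocks have different histories. The passaged one may carry more defective interfering particles, which escape titration and can suppress growth even at 0.01. I will therefore compare both at 0.001, 0.01 and 0.1, with three inserts per condition from one batch, declaring 0.001 primary. A gap across doses before the plateau supports a strain difference. A deficit confined to higher doses is probably a stock artifact, which I would check with an independent stock. Evidence for 0.001 is limited, so the series must verify that it is low enough.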